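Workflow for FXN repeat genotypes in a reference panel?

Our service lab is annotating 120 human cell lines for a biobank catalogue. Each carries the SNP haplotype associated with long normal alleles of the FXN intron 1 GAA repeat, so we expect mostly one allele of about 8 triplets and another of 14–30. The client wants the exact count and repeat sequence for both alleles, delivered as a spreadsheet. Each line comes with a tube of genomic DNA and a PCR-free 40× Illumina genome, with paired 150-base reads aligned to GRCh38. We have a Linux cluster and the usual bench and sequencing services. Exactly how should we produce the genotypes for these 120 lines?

The genomes already exist, so a repeat caller such as ExpansionHunter would cost almost nothing. Thirty triplets occupy only 90 bases, which seems comfortable for a 150-base read. But an exact count and sequence require reads that cross the whole tract and anchor on both sides, so I should work out how many I would get.

This repeat sits in an Alu element, directly beside a run of roughly 16 adenines. Including that run and ten anchoring bases on each side, a 30-triplet allele needs about 126 bases, leaving 25 possible read starts. At 20× per allele, I expect about three spanning reads, before any quality loss through the homopolymer and repeat. An eight-triplet allele gets about twelve. The short alleles should therefore be fine, but some of the longest will have one usable read or none. Partial reads would support a size estimate without reliably settling the count or placing interruptions such as GAGGAA.

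I have DNA, so I can measure this directly. Capillary sizing gives no sequence, and direct Sanger traces would overlap once the two alleles diverge. HiFi amplicon reads would cover each allele whole, and 120 barcoded products fit easily in one run.

Would PCR spoil the answer? Stutter will occur, but at these lengths the true allele should remain the dominant product in its cluster. Preferential amplification hardly matters with a difference of at most about 66 bases and hundreds of reads. Dropout from a primer-site variant or an unexpected expansion is a small risk, and it would appear as a single allele, which the existing genomes can check.

I will amplify about 500 bases around the repeat in all 120 lines with a high-fidelity polymerase, barcode, and sequence by PacBio HiFi to at least 500 reads each. I will cluster reads by allele and report each modal count and consensus sequence, including interruptions. Apparent homozygotes get checked against their genomes for a missed allele. I am confident this will give exact genotypes across the expected range.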